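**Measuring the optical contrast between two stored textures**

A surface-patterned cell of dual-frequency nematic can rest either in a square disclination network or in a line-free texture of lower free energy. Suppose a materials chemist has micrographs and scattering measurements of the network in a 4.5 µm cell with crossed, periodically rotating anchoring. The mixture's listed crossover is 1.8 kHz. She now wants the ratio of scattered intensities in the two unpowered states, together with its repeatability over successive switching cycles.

The ratio depends on preparing a truly line-free reference. Simply driving below crossover raises the bulk director but may preserve enough network structure for patches to return at zero field. The reference then contains both textures, which distorts the contrast and makes it vary between cycles. Higher voltage is no assured remedy. The lines should be destabilized before the cell is aligned.

1. Locate crossover at the measurement temperature, using dielectric data or the reversal of the field's aligning effect.
2. Sweep downward through it at moderate, constant amplitude. This is the decisive step, because strong director fluctuations near crossover disrupt the network. Here, begin with 8 Vrms, going from 5 kHz to 1 kHz over tens of seconds. The range must cover any upward drift caused by warming.
3. Watch the lines break. If some survive, lengthen the sweep or raise the amplitude modestly. Heating grows roughly as frequency times voltage squared, so use no more of either than necessary.
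4. Hold between 100 Hz and 1 kHz until the sample is mostly vertical and without lines. Remove the field and let it relax.
5. Examine it with and without polarizers, since crossed polarizers can conceal lines in fine patterns. Tolerate a few boundaries between shifted domains, but repeat the reset if any periodic grid remains.
6. Record the line-free scattering intensity and subtract the detector background.
7. Rewrite the network by applying low frequency and then, immediately, a frequency well above crossover at roughly 14 to 20 Vrms. Going straight to high frequency would create a different, diagonal network.
8. Switch off, let the signal settle and measure the same area. Divide this background-corrected intensity by the line-free value. Repeat the whole cycle to obtain a mean and spread.

This reset rests on qualitative microscopy of few materials, so report how often it needed repeating. It cannot remove lines imposed by defects in the anchoring pattern.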